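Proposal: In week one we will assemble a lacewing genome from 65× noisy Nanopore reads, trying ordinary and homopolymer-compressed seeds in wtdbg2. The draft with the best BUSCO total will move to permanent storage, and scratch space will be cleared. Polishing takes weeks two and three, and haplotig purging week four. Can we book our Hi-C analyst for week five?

Review: This timetable treats alternative outputs as interchangeable apart from quality. Yet methods that notice different things leave different holes, and one's output may patch another's. Your seed types probably find different read overlaps, so clearing scratch could erase genes and joins that the winner lacks. Hi-C orders contigs but cannot restore missing sequence, and recovering it later would mean polishing again.

Merging the two kinds of run can give an aphid assembly more complete and contiguous than either. Whether lacewings benefit needs checking, so save both drafts and add a week before polishing. Use it to compare which BUSCO genes each recovers and to align them for spanned breaks. If they complement each other, run quickmerge with the more complete as query, `-ml 10000`, and `-l` around the other's N50. Accept the product if it beats both unpolished inputs on genes and contiguity, with credible size and little added duplication. Book the analyst for week six.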